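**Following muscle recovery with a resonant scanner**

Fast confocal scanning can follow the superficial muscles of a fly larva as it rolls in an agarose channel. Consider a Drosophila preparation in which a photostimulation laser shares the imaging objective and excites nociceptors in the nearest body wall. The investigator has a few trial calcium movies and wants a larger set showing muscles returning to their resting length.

Most people would record twice as many rolls as needed, expecting half to show relaxation. However, larvae roll toward nociceptive input, so the illuminated muscles are usually contracting into the bend, in perhaps eight rolls out of ten. The trigger appears to select the observable phase.

To capture recovery, activate the downstream Goro command neurons, which can produce either view, or allow six rolls per usable movie. These proportions are uncertain on a different instrument, so sort the trial movies by visible phase, regardless of rotation direction, before scaling up.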